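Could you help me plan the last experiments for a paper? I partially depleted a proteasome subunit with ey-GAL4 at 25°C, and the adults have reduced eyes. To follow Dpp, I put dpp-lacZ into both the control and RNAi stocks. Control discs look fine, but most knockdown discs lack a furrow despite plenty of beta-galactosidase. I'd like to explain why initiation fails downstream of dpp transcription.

First establish whether initiation fails without dpp-lacZ. That chromosome can be harmless in healthy discs yet turn poor furrow progression into an absent furrow in a partial knockdown, even while staining well.

1. Raise driver-only, driver plus reporter, driver plus RNAi, and driver plus both at 25°C, ideally as siblings.
2. Use Elav and morphology to score furrow frequency, eye field area and the fraction of that area differentiated. If the RNAi does more damage alongside dpp-lacZ, treat that chromosome as a modifier. This won't tell you whether its regulatory DNA, insertion or background is responsible.
3. Base the paper's diagnosis on reporter-free discs. Posterior medial photoreceptors mean the furrow started, and lagging edges suggest faulty lateral reinitiation. A milder knockdown at 18°C may clarify this.
4. Stain those genotypes for phospho-Mad, and turn to Wingless if it is unchanged.
5. Check size, mitotic counts and the response to P35, then confirm with a second hairpin and a rescue transgene.

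Keep the lacZ measurements only if both knockdown groups match under conditions where the defect could still get worse.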